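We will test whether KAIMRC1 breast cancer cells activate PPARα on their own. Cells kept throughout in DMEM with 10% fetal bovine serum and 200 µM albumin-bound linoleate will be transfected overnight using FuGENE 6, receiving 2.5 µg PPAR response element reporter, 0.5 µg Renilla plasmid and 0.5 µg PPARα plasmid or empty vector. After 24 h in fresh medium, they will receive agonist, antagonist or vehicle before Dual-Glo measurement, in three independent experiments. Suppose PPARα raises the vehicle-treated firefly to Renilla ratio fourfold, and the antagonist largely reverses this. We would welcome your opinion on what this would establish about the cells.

The phrase "on their own" requires that nothing supplied to the cells activates the receptor, yet the medium contains linoleate, itself a PPARα agonist and a precursor of others. Albumin keeps the free concentration low, but it also acts as a reservoir that continually delivers fatty acid to cells. A 200 µM supplement is within the range that activates PPARα reporters and could plausibly explain much or all of a fourfold rise. Serum adds further ligands, probably a smaller contribution. The vehicle wells are therefore already ligand-treated.

The controls cannot separate these sources. Empty vector shows that the increase needs added receptor, while the antagonist suppresses activity whether the ligand comes from the medium or the cell. Overexpressed PPARα also has some basal activity, which an antagonist can lower.

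The result would establish that KAIMRC1 cells support antagonist-sensitive transcription by transfected PPARα in linoleate-rich medium. It would not show that they activate the receptor themselves, and supplied lipid is the likeliest driver. The comparison should be repeated in delipidated serum with fatty-acid-free albumin, with and without linoleate added back. Persistent activity would support a cell-intrinsic contribution, although attributing it to an endogenous ligand would need further evidence, such as its loss with a ligand-binding mutant.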